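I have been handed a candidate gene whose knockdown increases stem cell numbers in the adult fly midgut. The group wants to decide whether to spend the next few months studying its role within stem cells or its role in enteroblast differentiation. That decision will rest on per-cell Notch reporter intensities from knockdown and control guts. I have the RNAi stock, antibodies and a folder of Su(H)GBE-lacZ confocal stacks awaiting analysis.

What would let me choose between those projects? I need to be able to see Notch activity fall in either cell type. The existing stacks can tell me about enteroblasts, but Su(H)GBE-lacZ puts even normal stem cells at background. I could end up recommending the enteroblast project simply because I was blind to the alternative.

So my first job is to request E(spl)mβ-lacZ. It is strong in enteroblasts and generally reveals the weak baseline activity in stem cells too. Failing that, I could validate mα or m3. I won't substitute m8, which also oscillates independently of Notch.

Then I will work in this order.

1. I will build reporter flies with candidate RNAi, Notch RNAi or neither, all with equal reporter dosage, and keep a reporter-free group.
2. Using esg-Gal4 and temperature-sensitive Gal80, I will restrict knockdown to adults. Every group goes from 18°C to 29°C for up to a week.
3. I will stain DNA, Delta and β-galactosidase. Among esg-GFP progenitors, small Delta-positive cells are my stem cells, and their Delta-negative neighbours are my enteroblasts.
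4. I will tune imaging on pilot guts to resolve the dim cells, adding a cross-calibrated lower exposure if the bright ones saturate.
5. For each eroded three-dimensional mask, I will calculate the mean minus the median of matching reporter-free cells, then plot all values.
6. I will confirm that Notch RNAi flattens the stem cell signal to roughly background. Since it also eliminates bright enteroblasts, I need to find signal in control stem cells without such neighbours.

Only then can I judge the candidate. Dimmer stem cells would support pursuing its role there, though they would not prove the cause of the expansion. Unchanged staining would be less decisive, because β-galactosidase lingers. The reporter's support is qualitative, so I will report the direction of any change against my own controls.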